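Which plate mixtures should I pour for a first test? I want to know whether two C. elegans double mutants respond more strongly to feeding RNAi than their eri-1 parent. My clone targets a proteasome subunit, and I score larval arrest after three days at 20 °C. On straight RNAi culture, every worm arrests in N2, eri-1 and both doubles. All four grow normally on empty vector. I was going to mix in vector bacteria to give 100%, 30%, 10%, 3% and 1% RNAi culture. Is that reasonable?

Best answer: Calling the strains equally sensitive from your current plates would be a mistake, because complete arrest hides any differences. You need a weaker dose, and your series is a sensible way to find it.

Wide steps cause trouble with clones that work poorly in wild type and only just produce a full response in a sensitive mutant. That response can collapse with less than a twofold dilution, so the pilot belongs between 50% and 100%. Your clone arrests every N2 worm, however, so eri-1 may have plenty of dose to spare.

Go ahead as planned. Match the culture densities, mix by volume and titrate on eri-1, or on the other single mutant if it is more sensitive. Pick the strongest mixture giving roughly 5–20% arrest, adding intermediate mixtures if necessary. Then compare each double with both of its single mutants on one batch of plates, with vector-only controls for every genotype.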